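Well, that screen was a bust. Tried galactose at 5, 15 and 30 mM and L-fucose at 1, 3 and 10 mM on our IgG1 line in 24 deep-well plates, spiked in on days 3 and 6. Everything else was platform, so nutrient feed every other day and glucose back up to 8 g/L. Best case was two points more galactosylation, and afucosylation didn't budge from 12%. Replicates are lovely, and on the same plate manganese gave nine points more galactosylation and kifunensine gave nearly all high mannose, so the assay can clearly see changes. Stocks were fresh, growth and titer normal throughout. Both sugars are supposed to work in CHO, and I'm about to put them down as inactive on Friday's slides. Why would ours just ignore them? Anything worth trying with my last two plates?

My best bet is the dosing. Both sugars can look inactive as spikes on top of full glucose, yet work when they replace part of the glucose feed. At 8 g/L (44 mM), glucose may outcompete them, though total dose and timing could also explain it. Results vary between labs, so check it on your line.

The manganese response suggests a second possibility, that the galactosyltransferase is short of cofactor and can't use extra substrate until that's fixed. Uridine supply could also be limiting UDP-galactose.

Fucose may also have little to fix, as CHO cells normally make enough GDP-fucose from glucose. Subtract high mannose species from your 12% and track both groups, since fucose can lower either. If it's mostly G0 and G1, the limit may be the fucosyltransferase itself.

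For the retest, replace a share of the glucose, by mass, at every top-up from day 4. Run triplicates and harvest everything together.

On the first plate, run untreated, galactose at 20, 40 and 80%, and manganese alone, then 40% galactose with manganese, with 2 mM uridine, and with both. On the second, run untreated and fucose at 8, 17, 33 and 67%. Add two controls getting the 80% galactose or 33% fucose amount on the same schedule, on top of full glucose.

Check glucose daily or twice daily at peak density, and count the glucose in your nutrient feed. Don't let wells run out, because starvation changes glycans too. If it runs low, reduce the share replaced, since extra glucose changes the ratio. Watch viability and osmolality, and pick the lowest share that works, as high fucose can cost titer.

If replacement beats its full glucose control, the ratio matters. If both work equally, it was dose or timing. If galactose adds something only with manganese or uridine, feed the combination. If it adds nothing anywhere, use manganese alone, since nine points is already useful. Confirm hits in a pH-controlled bioreactor. Any saved supernatant offers a clue before Friday, as barely consumed galactose in the 5 mM wells would support poor uptake.

On the slides, I'd replace "inactive" with "little or no effect as boluses under platform feeding (glucose to 8 g/L), with partial glucose replacement and manganese combinations to be tested next."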